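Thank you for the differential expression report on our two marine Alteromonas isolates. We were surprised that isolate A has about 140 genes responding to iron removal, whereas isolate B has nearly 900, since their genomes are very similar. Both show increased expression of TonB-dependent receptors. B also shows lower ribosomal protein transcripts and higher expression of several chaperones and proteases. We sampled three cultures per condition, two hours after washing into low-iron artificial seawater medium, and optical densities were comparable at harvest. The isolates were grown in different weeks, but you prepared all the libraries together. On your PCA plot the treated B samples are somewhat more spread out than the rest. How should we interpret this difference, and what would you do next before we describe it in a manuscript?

Most likely both isolates sense iron limitation, but B was more severely stressed. Lower ribosomal transcripts with more chaperones and proteases suggest slowing growth, which harvest OD can miss, and variable onset would explain B's spread. However, isolate is confounded with culture week, despite the shared library preparation.

Before claiming a strain difference, I would:

1. Compare fold changes between isolates, test the isolate-by-treatment interaction, and check whether one B replicate drives the result.
2. Grow both together in one medium batch, using acid-washed polycarbonate flasks and washed, iron-replete controls. Give both precultures the same iron supply, since starting reserves can affect how severe the starvation becomes.
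3. Sample at 30, 60 and 120 minutes for receptor and chaperone qPCR, following growth and viable counts for several hours.

If B still differs, compare their iron storage and siderophore genes. Otherwise, focus the manuscript on the shared response.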